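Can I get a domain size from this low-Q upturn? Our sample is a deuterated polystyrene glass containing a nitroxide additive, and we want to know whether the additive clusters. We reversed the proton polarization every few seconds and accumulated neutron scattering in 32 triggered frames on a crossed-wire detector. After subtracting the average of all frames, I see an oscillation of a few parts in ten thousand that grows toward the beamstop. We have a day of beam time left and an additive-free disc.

A size fitted now could describe your detector instead of your additive. Wire detectors can have a response that repeats with the framing. Where beam leaks past the stop, that modulation spreads along the wires and produces a background rising toward low Q. It can enlarge, cancel or reverse a weak signal. Subtracting the average removes only what is constant, and more cycles will not help.

Minimize the leakage, then run the additive-free disc with the sample's microwave cycle, trigger, 32 frames, geometry and beamstop, to comparable statistics. If you move the beamstop, remeasure the sample too.

Put both runs on a common scale, without dividing individual frames by a beam spot, since the spot carries the same fault. For each run, form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where k is the frame and the brackets mean the cycle average. Fit your domain model to Z(sample) − Z(blank).

This assumes the detector behaves alike in both runs. The effect's size is known from just one detector, so let your blank decide. If its modulation is demonstrably negligible, leave it out.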